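Conditions chosen for one purpose can also react with other parts of a molecule, leaving close relatives of the compound that we think we have.

Hydrochloric acid, for example, is routinely used to unmask a protected phenol. If the ring is very electron-rich and carries bromine, some product can emerge with hydrogen or chlorine in its place, probably because acid makes the bromination reversible.

Similarly, attaching a pyrene dye to amines for chromatography ordinarily gives one product each. Histamine can give three of equal mass, probably isomers, and one can be mistaken for a neighbouring amine. Both procedures yield less of the expected form than assumed, along with others that are easily misassigned.

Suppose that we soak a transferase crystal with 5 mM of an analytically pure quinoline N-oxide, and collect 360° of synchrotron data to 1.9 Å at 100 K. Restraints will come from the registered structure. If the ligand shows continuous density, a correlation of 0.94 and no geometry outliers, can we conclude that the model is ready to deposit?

Our counterpart to the acid or dye is the X-ray exposure, and the vulnerable site is N–O. By its own distinct chemistry, this oxygen can relocate to carbon, probably because of radiation, with the 2-quolone the likeliest result. Only one non-hydrogen atom moves, so correlation can stay high while restraints keep the geometry neat. We could deposit the wrong isomer with all those scores. Neither they nor the stock's purity establish what is in the crystal, so do the following first.

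1. Calculate a simulated-annealing omit map without the ligand or site waters, and exclude a flipped ring.
2. Locate the oxygen. In the N-oxide's difference map, a negative peak on oxygen and a positive one 1.2–1.4 Å from an adjacent carbon suggest migration. The negative peak alone suggests loss.
3. Refine plausible candidates identically with separate restraints, judging by local density and B-factors. Model a mixture only if both sites show density.
4. Deposit the supported species with its own chemical definition, and report both what was soaked and what was modelled.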